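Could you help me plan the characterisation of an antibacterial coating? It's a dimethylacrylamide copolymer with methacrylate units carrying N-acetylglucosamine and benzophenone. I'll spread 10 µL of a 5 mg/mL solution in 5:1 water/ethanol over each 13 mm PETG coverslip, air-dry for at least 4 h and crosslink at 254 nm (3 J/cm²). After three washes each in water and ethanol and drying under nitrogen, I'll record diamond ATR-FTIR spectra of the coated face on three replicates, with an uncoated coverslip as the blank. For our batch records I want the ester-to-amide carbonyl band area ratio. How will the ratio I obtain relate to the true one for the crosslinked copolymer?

I'll start with thickness. Each coverslip receives 50 µg over 1.33 cm², giving roughly 0.3 µm before washing losses. Diamond ATR has a penetration depth of roughly 1 µm in the carbonyl region, so more than half of what I sample will be PETG.

That matters because PETG is a polyester, with a strong carbonyl near 1715 cm⁻¹ overlapping the coating's esters at about 1720–1750 cm⁻¹. The amide near 1630 cm⁻¹ should remain visible, but if dimethylacrylamide is the main monomer, I'd roughly estimate ten times more ester signal from the substrate than from the coating.

Could the blank rescue it? The coating reduces the field reaching the PETG, so direct subtraction overcorrects. Scaling to another PETG band helps, but penetration varies with wavelength and contact varies between samples. An error of a few percent could rival the band I want.

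I therefore expect your ratio to be far above the true one, plausibly by an order of magnitude, and to track thickness more than composition. For batch records, I'd cast, crosslink and wash a film at least 5 µm thick on an ester-free support, checking that it cures through, or measure a thin crosslinked film on calcium fluoride in transmission. The coverslip's amide band can still confirm that coating is present.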